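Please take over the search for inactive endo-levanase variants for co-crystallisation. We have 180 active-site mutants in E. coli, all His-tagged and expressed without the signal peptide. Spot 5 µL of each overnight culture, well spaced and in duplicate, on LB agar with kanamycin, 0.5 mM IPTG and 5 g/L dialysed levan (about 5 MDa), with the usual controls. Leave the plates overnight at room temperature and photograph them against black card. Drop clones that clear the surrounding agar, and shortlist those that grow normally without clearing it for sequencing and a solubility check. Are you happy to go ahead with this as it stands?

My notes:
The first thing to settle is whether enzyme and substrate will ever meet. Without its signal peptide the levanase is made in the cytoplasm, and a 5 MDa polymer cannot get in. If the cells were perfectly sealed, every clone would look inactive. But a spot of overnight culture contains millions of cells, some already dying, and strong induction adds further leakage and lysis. Some enzyme should therefore escape, though perhaps only enough for partial digestion. Does partly digested levan look clearer than intact levan? The whole shortlist rests on that, and nothing in the plan establishes it.

Reasoning won't supply the answer, which comes from limited experimental evidence: active E. coli clones can surround themselves with a halo that is cloudier than the untouched agar, with no clearing at all. Clearing seems to need more thorough digestion. The reason is unknown and other enzymes or levans may differ, but we would risk sequencing many active variants, and a solubility check would not remove them.

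I am not happy to use the rule as it stands. I will record turbid and clear zones separately, drop clones with either, and keep those that grow normally and leave the agar as the empty vector does. Before spotting all 180, I will run one overnight plate of wild type beside empty vector to see what activity looks like on our levan.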